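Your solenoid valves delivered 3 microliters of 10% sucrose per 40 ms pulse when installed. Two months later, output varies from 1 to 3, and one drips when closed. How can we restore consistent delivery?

The likeliest cause is sucrose residue or biofilm, which can both narrow the passage and stop a valve from sealing. Flush each valve with 20 to 50 mL of warm distilled water while cycling it, soak the fluid path with a compatible enzymatic cleaner for 15 to 30 minutes, and rinse thoroughly. Replace the tubing and clean the reservoir too. If the leaking valve still drips, replace it, as its seat is probably damaged.

If output still varies, look for trapped air and reprime while tapping the lines. A steady decline as the reservoir empties points to falling pressure, so use a wide, vented reservoir at a fixed height. If one valve stays erratic, swap its driver channel with a good one and see whether the fault follows the electronics.

Recalibrate by weighing 100 pulses at your usual spacing. At 3 microliters each, expect about 0.31 g, with three repeats agreeing within roughly 5 to 10%. Then confirm that the spout stays dry for ten minutes with the valve closed.

To prevent a repeat, use fresh, filtered sucrose, flush with water after every day's use, and check calibration weekly. If clogging persists, pinch valves keep sugar out of the mechanism. Flag recent sessions too, because reward size may have affected behavior.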